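Whatever makes a score easier to earn can be mistaken for what the score is meant to reveal. Geneticists searching human genomes for Neanderthal DNA miss short fragments. Fragments stay longer where chromosomes seldom recombine, which is probably why those regions can look enriched, as though selection had favoured the ancestry. Any groups differing in such a helpful trait invite this error.

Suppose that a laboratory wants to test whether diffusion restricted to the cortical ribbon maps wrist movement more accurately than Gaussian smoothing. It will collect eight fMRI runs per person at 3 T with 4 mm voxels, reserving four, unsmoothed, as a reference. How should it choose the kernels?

The two methods carry unequal amounts of a helpful trait, so the better endowed may win undeservedly. Sparing use of neighbours acts as fragment length does. At equal width, the ribbon method averages fewer voxels, and reduced blur could be misread as anatomical precision.

Geneticists seek agreement among methods, but adding a masked Gaussian would only repeat this bias. Kernels should instead be paired by noise reduction. Apply the ribbon method at 3, 6, 9 and 12 mm to unit-variance white noise on each person's graph. For each width, find the narrower Gaussian with the same median 1/output variance in grey matter. Compare accuracy within these pairs, and compare every setting against no smoothing.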